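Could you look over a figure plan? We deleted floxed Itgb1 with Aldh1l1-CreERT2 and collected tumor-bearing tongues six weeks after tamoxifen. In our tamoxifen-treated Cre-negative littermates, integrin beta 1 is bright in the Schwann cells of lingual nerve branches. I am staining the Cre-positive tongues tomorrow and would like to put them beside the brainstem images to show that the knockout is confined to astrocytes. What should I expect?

Expect dimmer nerves in the Cre-positive tongues. Aldh1l1 is present in Schwann cells of tumor-bearing tongue, and this driver can reduce a floxed protein in tongue nerves, so plan that panel as a test of peripheral deletion. The evidence involves just one protein, and your decrease may be partial. Co-stain for Aldh1l1 and S100, ideally also checking a Cre reporter in SOX10-positive cells. Locate bundles with an independent marker, then compare background-subtracted glial intensity between genotypes, one mean per mouse. Leave "confined to astrocytes" out of the legend.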